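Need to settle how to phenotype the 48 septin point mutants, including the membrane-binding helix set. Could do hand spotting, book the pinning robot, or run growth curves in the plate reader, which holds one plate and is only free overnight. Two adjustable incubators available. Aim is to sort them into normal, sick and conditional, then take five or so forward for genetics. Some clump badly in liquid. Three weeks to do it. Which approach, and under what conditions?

I'd hand spot. Forty-eight mutants is manageable, and dilution series reveal partial defects that pinning can miss. The robot pays off with hundreds of strains, while clumping and a single overnight plate make the reader a poor fit.

Grow two isolates of each at 23 to 25°C, adjust to an OD600 of 0.5, and make five tenfold dilutions in 96-well plates. Spot 3 µl on YPD, or selective medium if plasmids need it, with wild type on every plate and a known ts such as cdc12-6 if available. Vortex well and sonicate briefly, treating all strains alike. Clumps from failed cytokinesis won't disperse, so judge colony size as well as how far down the series they grow.

In week one, run 25 and 37°C, photographing on days two and three. In week two, run 30 and 35°C, and start 16 to 18°C plates for five to seven days as soon as an incubator is free, if it can cool. Include those that grew at 37°C, especially the helix set. A weakened lipid-binding protein can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2. That may not apply to septins, but it's cheap to check. Use week three to repeat the best ten. Call mutants sick if they are poor everywhere, and conditional if near normal at 25°C but failing at any other temperature.

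Check for elongated buds and chains after three to four hours at 37°C, especially in the helix set, which may grow normally despite abnormal morphology. Take forward five with tight, reproducible phenotypes in both isolates.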